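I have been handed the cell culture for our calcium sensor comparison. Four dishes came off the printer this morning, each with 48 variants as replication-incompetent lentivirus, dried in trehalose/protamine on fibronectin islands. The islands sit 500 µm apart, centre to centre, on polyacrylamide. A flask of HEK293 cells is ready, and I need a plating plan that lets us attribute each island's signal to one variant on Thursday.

The usual approach would be to wash off loose vector and later wash off floating cells, but either wash can increase mixing between islands. Dried vector seems to stay put and transduce whatever lands on it. Moving liquid may sweep it, or barely attached cells, onto the next island. I also have no need to remove floaters, because they cannot grow on the polyacrylamide.

So I will keep the dishes on ice and seed them today without rinsing. I will add cells gently in complete medium at about 40% confluence and leave them still for 30 minutes at room temperature. Then I will carry them smoothly to 37 °C and 5% CO₂ in that same medium. Imaging belongs on day two or three, before the cells form fragile mounds.

The case against washing rests on limited observation, and the mechanism is untested. I will therefore divide fluorescent cells by total cells on the vector-free islands. If that fraction is high, my pipetting and overgrowth are the first things to examine.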